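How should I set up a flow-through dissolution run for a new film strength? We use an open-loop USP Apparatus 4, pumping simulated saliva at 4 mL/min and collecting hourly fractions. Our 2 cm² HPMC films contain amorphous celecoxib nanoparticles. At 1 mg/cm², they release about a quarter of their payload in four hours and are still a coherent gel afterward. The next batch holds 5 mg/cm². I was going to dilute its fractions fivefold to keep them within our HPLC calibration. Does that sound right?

Hold off on diluting, because the new fractions could be weaker than the old ones. Amorphous nanoparticles can dissolve faster than drug escapes a persistent gel. At high loading, the drug probably precipitates inside, and released mass can fall by half or more. Fresh medium flowing past the surface does not prevent supersaturation within the film.

1. Assay the payloads, then run both strengths at the same flow rate.

2. Time complete disintegration separately in simulated saliva. Around nine hours is a reason for concern, while five or six may be workable, but there is no established cutoff.

3. Set up the assay for a few percent release. Mean concentration equals payload × area × fraction released ÷ collected volume. Assuming 3% over four hours, that is 5,000 µg/cm² × 2 cm² × 0.03 ÷ 960 mL, or about 0.3 µg/mL. Late fractions may be much weaker, so add lower standards and dilute minimally.

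4. Sum concentration × volume over the fractions, and plot cumulative release as both percentage and mass per area. Watch for early flattening or less mass than the control delivers.

5. Compare the eluate concentrations and total dose per volume with measured solubility to check whether the medium is limiting. Assay the spent gel and look for crystals by X-ray diffraction.

6. If release has collapsed, replace the matrix before anything else. This is the change most likely to matter. Try faster-disintegrating hydroxypropyl starch, or pregelatinized starch, which may plateau earlier. Swapping plasticizers is unlikely to help, and small additions of alginate or polyvinyl alcohol may help only at low loading while reducing entrapment.

7. Check the replacement for content uniformity and crystallization during storage.

The evidence behind this advice is narrow, and precipitation is an inferred cause. Include intermediate strengths to find out whether, and where, your celecoxib films start delivering less.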